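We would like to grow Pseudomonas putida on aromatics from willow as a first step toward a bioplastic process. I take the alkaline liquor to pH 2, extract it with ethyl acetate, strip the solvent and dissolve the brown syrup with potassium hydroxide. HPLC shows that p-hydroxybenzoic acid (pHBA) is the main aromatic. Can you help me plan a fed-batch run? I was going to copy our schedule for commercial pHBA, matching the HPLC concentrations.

First divide the moles of potassium hydroxide you used by the moles of pHBA. Pure substrate needs about one equivalent, but your syrup may need several because other acids also consume base. Matching pHBA alone could therefore deliver an inhibitory salt load.

If the ratio is high, extract at pH 5.5, back-extract repeatedly into plain water, concentrate and then neutralize. Confirm recovery from willow and a ratio approaching 1. Cation tolerance depends on the organism, so test yours with a potassium salt series, and keep total potassium, including pH control, below that limit.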